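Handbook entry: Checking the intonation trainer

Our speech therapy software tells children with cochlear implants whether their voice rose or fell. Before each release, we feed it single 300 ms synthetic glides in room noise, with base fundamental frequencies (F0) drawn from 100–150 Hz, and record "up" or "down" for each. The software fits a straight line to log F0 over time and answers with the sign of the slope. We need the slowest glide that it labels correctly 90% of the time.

Use the ordinary test of one glide and one label per trial.

That design causes trouble when people give the answers. They tend to call high sounds "up" and low sounds "down", even when F0 is randomized, so a steep fall that starts high can be reported as a rise. Human listeners are better tested by having them pick the odd sweep among sweeps sharing one F0 range. Here, however, the answer is the sign of a fitted slope. Moving a contour higher changes only the intercept, so overall height has no part in the decision.

1. Generate equal numbers of rises and falls, each spanning base to base × 2^(rate × 0.3), with rate in octaves/s. Equal numbers put chance performance at 50%.
2. Run a short pilot, then choose doubling rates that take the software from near chance to near perfect. The fit needs points on both sides of the threshold.
3. Draw a fresh base F0 and noise sample for every trial, holding the signal-to-noise ratio fixed. Replaying an identical file adds no information.
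4. Present each glide alone and score its label. Use a few hundred trials per rate, since they are cheap and software does not tire.
5. Tabulate accuracy by rate and direction. This routine check can reveal tracking faults, such as octave jumps. If the directions agree, pool them.
6. Fit a Weibull psychometric function of log rate, with a 50% floor and a small lapse allowance. There is no wandering attention to accommodate, so investigate a low plateau as a possible fault.
7. Read off the rate at 90% correct and bootstrap the trials for a confidence interval. Record the duration, F0 range and noise level too, so that the next release can be tested under the same conditions.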